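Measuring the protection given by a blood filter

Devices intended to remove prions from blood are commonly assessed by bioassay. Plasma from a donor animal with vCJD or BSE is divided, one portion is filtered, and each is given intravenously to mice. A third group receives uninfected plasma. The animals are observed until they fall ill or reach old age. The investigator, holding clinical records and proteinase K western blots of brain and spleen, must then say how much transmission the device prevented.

Those blots alone can overstate protection. After intravenous blood exposure, especially to plasma, abnormal prion protein (PrP) may be detectable only by spinal cord immunohistochemistry, even in healthy-looking aged survivors. Sick mice can also have transmissible disease without detectable abnormal PrP.

Record limb and tail weakness, then collect brain, spleen and whole cord from every mouse. Fix cervical, thoracic and lumbar levels, since lesions can be segmental. Immunostain all three tissues whatever the blots show, and score vacuolation blind against aged controls.

Count protease-resistant PrP or specific deposits anywhere as infection. Count unexplained signs or excess lesions without PrP as suspected disease, to be checked by excluding other causes and, if necessary, by bioassay. Otherwise negative mice without cord histology are indeterminate.

Calculate efficacy as 1 − (filtered attack rate ÷ unfiltered attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected mice. Protection that shrinks across these definitions suggests atypical breakthrough. Whether a particular filter behaves this way is unknown until this comparison is made.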